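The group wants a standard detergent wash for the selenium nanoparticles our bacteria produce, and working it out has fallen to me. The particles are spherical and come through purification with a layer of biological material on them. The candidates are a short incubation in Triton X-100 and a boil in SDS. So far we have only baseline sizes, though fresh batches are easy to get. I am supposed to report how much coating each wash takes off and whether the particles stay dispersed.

Those are two questions, and each needs its own measurement. Ranking the washes by harshness could mislead me, because Triton leaves more of the lipid-rich cap in place yet can clump the particles more. Which molecules leave probably matters more than the amount, though that is unproven.

SDS might leave the diameter alone or enlarge it step by step as cap is removed. Both can happen with a single strain, and the cause is unknown. Since laboratories get mixed outcomes, I have to check both detergents here.

1. I will split each of three independent batches five ways: untreated, 2% Triton at 27°C for 20 minutes, and 10% SDS boiled for 0, 10 or 30 minutes. All get identical purification, two water washes and triplicate measurements.
2. I will pellet and resuspend them, testing supernatants separately so that released material never counts as cap.
3. For aggregation, I will record diameter, polydispersity and zeta potential in water. I will also survey several electron microscopy fields, because clusters coexist with single particles and broad distributions make light scattering unreliable.
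4. For carbohydrate, I will run phenol-sulfuric acid on the particles themselves at 490 nm, matching each sample's background by adding chemically made selenium nanoparticles to the standards.
5. For protein, I will spot particles on filter paper, rinse with methanol, stain with Coomassie, destain and elute, then read at 595 nm against albumin.
6. For lipid, I will extract with 2:1 chloroform:methanol and use sulfo-phospho-vanillin at 540 nm against oleic acid, remembering that it misses saturated fatty acids.
7. I will normalize each component per milligram of dry particles and estimate removal as 1 − treated/untreated.

My report will show removal and aggregation side by side. A steady diameter will not prove the cap survived, and a retained cap will not prove the particles stayed apart. Storage stability will need its own test.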